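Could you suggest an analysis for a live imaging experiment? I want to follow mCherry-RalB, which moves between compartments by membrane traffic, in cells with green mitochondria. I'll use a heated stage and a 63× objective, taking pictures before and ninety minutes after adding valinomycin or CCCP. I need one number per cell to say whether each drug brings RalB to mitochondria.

Cargo delivered in a carrier can reach its destination and still remain separate from it. That matters because any indicator that asks for more than the event you care about will give false negatives. In fly ovaries, for instance, a genetic driver can silence genes in cells where its fluorescent reporter is invisible, probably because glowing takes more activity than silencing.

Standard colocalization scores ask for coincidence as well as delivery. RalB vesicles resting next to a mitochondrion would be your dark cells, and you might dismiss a drug that works. Which drug is at risk has to be learned by looking: Ral usually forms rings around mitochondria with valinomycin, but neighbouring puncta with CCCP.

So plot both channels along lines through mitochondria, separately for each drug. If either gives offset peaks, use one proximity measure for all the images, such as each cell's median distance from RalB structures to the nearest mitochondrion. Depolarized mitochondria bunch around the nucleus, so compare this with distances after shuffling those structures within the same region. Don't normalize to a local background ring, where recruited puncta can make an increase look like a decrease.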